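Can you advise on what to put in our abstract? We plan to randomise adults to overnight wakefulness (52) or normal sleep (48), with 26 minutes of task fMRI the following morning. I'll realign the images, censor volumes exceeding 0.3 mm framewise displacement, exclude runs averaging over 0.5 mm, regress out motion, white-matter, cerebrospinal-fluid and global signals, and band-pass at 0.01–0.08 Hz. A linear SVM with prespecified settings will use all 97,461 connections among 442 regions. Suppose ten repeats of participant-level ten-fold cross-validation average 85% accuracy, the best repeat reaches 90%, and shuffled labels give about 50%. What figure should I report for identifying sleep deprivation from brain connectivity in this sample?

The ten repeats reuse the same 100 people and differ only in how they are divided into folds. The 90% result is therefore the luckiest division, while the mean estimates performance. Participant-level splitting and prespecified settings protect that mean from optimism despite the 97,461 features, and the shuffled result fits the 52% obtainable by always guessing the larger group.

The main concern is that tired people may move more, giving the classifier a non-neural cue that label shuffling would not expose. Realignment leaves some intensity artefact, but censoring, run exclusion and nuisance regression, particularly of the global signal, remove much of it. To explain 85% accuracy alone, the residue would have to separate the groups by roughly two standard deviations. A small contribution is plausible, but one that large is unlikely after this cleaning. Comparing displacement between groups and classifying from motion summaries alone would show its scale.

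The cleaning steps also have side effects. Censoring can leave tired participants with fewer volumes and noisier correlations, exclusion can remove the sleepiest, and filtering can spread spikes unless censored volumes are interpolated first. With 26 minutes per person, modest losses should matter little, although retained data should be reported by group. Global signal regression removes some real arousal-related signal too, which affects the interpretation of individual connections without invalidating held-out accuracy.

The figure to report is 85%. Suitable wording would be: "A linear SVM distinguished sleep-deprived from rested participants using task-fMRI connectivity with a mean accuracy of 85% across ten repeats of participant-level ten-fold cross-validation (permuted labels, approximately 50%)." Add the final sample size and permutation p-value. Sampling uncertainty is roughly seven percentage points either way, possibly more, and the spread across repeats should not be presented as a confidence interval.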